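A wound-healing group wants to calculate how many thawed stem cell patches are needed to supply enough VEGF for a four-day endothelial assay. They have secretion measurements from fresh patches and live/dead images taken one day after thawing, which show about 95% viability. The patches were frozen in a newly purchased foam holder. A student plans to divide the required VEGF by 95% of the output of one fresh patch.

The holder is new, and nobody has recorded how quickly samples cool inside it.

**1. Why might the calculation give too few patches?**

Holders with the same rating can differ roughly threefold in cooling time. Cells cooled too quickly may look alive on day one, yet secrete much less, stop multiplying and die later.

**2. What should be measured first?**

Record the temperature of a dummy vial of freezing medium every one to five minutes, using the intended load and full procedure, in about four runs. Divide 30 °C by the minutes spent between −10 and −40 °C. If the answer is well above 1 °C/min, add insulation or switch holders and repeat.

**3. How should the patch number then be set?**

Freeze pilot patches under the verified conditions. Check death, total cells and secretion at 24 and 96 hours against unfrozen patches from that batch. If they recover, divide the required VEGF by the measured four-day output per thawed patch. Even well-frozen patches may secrete less than fresh ones.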